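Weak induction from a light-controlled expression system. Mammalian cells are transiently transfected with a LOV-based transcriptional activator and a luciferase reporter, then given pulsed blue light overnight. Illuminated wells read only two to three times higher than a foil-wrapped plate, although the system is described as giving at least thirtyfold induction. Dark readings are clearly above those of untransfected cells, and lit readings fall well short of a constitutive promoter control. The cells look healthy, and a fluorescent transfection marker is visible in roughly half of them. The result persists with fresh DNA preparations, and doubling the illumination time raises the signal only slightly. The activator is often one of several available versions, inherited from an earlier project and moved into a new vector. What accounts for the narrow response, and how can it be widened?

Most likely, excess activator is driving transcription in darkness, while a weak version may also limit the lit signal. Compare dark and lit wells against reporter alone, normalised to Renilla.

1. If activator raises the dark signal, titrate it down 3-, 10- and 30-fold with filler DNA. Handle plates under red light.
2. If reporter alone is equally high, use less, or a tighter minimal promoter.
3. If lit output stays low or background stays high, sequence the whole plasmid against the published version, checking mutations, nuclear localisation signal and activation domain. Mutations that speed or slow LOV2 recovery make some fusions leaky, so test any such version beside its parent, dark and lit.
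4. If the construct matches, check pulse spacing and intensity, which longer exposure cannot correct. For EL222, try 20 seconds on, 60 off, at about 1 mW/cm² and 460 nm.

Failing that, obtain the original plasmid pair and make a stable line.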